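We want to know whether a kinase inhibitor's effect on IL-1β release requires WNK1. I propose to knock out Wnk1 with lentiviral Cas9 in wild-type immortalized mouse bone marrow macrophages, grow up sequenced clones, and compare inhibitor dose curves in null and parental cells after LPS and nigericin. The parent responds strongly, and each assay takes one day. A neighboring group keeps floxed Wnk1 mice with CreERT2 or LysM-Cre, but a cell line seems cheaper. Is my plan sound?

Most people would begin with CRISPR clones, as you propose, but that plan stalls before the first dose curve. These macrophages do not yield Wnk1-null clones when their NLRP3 inflammasome is intact, probably because the nulls undergo pyroptosis, though poor expansion is also possible. A surviving heterozygote cannot answer your question, since it still contains the proposed drug target.

A parent without NLRP3, ASC or caspase-1 would give you about one null in five clones, but it would also remove the response you want to measure. Your assay is short, so use Cre deletion without cloning.

1. Obtain marrow from homozygous floxed Wnk1 mice carrying CreERT2 and from floxed littermates without Cre, and differentiate it into macrophages.
2. Treat both sets of differentiated cells with 0.02 mg/mL 4-hydroxytamoxifen for 48 hours, keeping vehicle-treated wells as well. If you use immortalized floxed CreERT2 cells instead, check depletion and adjust the dose as needed.
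3. Blot a sample from each batch for WNK1, because leftover protein could make an effect through WNK1 look independent of it. Use a 4–20% gradient gel, and transfer at 20 V for 16 hours at 4 °C.
4. Prime with LPS promptly, add the inhibitor series, and stimulate with nigericin. Prepare fresh cells for each repeat, as long-term growth after deletion is not established.
5. Compare each curve with the no-inhibitor wells of its own genotype. WNK1 loss itself increases inflammasome activation, so choose a stimulus that leaves room to see a change. An effect that persists in fully depleted cells does not require WNK1, whereas one that disappears supports a requirement.

Primary macrophages cultured normally from homozygous floxed LysM-Cre mice also give usable nulls with a responsive inflammasome, and they need no tamoxifen. Drop the cloning, and ask your neighbors for marrow from whichever colony is ready first.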